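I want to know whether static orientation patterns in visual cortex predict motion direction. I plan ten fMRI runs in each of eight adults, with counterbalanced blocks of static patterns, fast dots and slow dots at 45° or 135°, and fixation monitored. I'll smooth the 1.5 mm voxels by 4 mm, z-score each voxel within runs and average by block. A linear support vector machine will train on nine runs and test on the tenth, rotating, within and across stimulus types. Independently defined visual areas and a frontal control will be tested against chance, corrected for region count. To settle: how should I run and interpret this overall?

Holding out whole runs keeps training and test data separate, and z-scoring within runs uses no labels. Smoothing by 4 mm will weaken the finest patterns, but orientation decoding also draws on coarser structure, and within-type accuracy will show whether enough signal remains.

The key test is training on static patterns and testing on each dot speed, with labels matched by axis. Transfer for fast dots but little for slow would fit motion streaks, provided a direct paired comparison supports the difference. Failed transfer is most informative when both stimulus types decode well on their own. The frontal region should stay near chance.

Run the study as planned. Average the ten folds into one accuracy per person, region and comparison, then test against 50% by permuting block labels within runs, correcting for region count. Report individual values and confidence intervals, since eight people give limited power for small effects. Reliable transfer in visual areas means that static orientation patterns predict which of the two directions was shown, through a shared representation of their axes.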